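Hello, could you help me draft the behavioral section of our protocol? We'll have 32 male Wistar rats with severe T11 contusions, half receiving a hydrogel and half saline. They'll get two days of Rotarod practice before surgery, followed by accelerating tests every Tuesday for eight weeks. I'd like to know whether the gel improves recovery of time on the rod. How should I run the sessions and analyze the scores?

Build the protocol to distinguish two kinds of zero. Perhaps 11 to 16 of your rats could stop grasping the rod after injury, in either group. They may be unwilling or unable, and latency alone confuses them with rats that try and fall.

1. Before surgery, write down the rules below, with forepaw grasp as the attempt criterion and a fixed allowance of, say, two retries.
2. Film every trial. Have someone blind to treatment enter grasp or no grasp beside the time. A rat that grasps and falls immediately keeps its 0 s.
3. Each Tuesday, also record BBB open-field locomotor score, weight, pain signs and cage-lid grip.
4. Tabulate non-attempts by group and week. Analyze with and without their zeros, and state whether the verdict on the gel changes.
5. Compare non-graspers with rats that stay on. Good retries or a match on all four measures suggest refusal. If they cluster at low BBB scores or high weights, excluding them can overstate recovery.

If refusal is indicated, treating persistent non-attempts as missing is the first thing to try. In all other cases, make the analysis with zeros your primary one.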